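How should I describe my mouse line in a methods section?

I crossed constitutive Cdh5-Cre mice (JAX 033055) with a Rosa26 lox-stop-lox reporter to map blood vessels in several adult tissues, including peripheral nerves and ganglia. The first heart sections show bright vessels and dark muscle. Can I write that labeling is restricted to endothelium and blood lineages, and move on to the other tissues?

Best answer: Not yet. Expect this strain to label nearly all dorsal root and nodose ganglion neurons too. The promoter probably fires briefly in their embryonic precursors, and excision is permanent. Evidence covers only one strain and allele, so check your cross. Stain those ganglia from several untreated adults for NeuN and CD31, then count the fraction of neurons carrying reporter, using reporter-negative littermates to set background. Sympathetic stellate neurons are spared, so checking only those would falsely reassure you. If you need unlabeled dorsal root ganglion neurons, consider Tie2-Cre (JAX 008863).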